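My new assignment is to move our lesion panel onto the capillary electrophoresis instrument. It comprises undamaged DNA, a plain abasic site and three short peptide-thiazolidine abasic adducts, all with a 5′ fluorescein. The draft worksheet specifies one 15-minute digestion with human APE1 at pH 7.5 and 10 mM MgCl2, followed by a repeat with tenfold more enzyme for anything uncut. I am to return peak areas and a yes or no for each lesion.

This worksheet could give me three false negatives, whatever the detector. At 10 mM magnesium, even micromolar APE1 hardly touches a peptide-thiazolidine. The most valuable change is a second buffer with a hundredfold less magnesium.

I will set half the plate in 20 mM HEPES-NaOH pH 7.5 with 10 mM MgCl2, and half in 30 mM HEPES-NaOH pH 6.8 with 0.1 mM MgCl2. Every well gets 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. I must check the oligo and enzyme stocks for EDTA, which could strip the second half of its metal.

Because these adducts revert faster once paired, annealing comes last: 60 fmol labelled strand and 200 fmol complement per 10 µl, for ten minutes at 4°C.

A single endpoint will not do. I will span 0.1–600 nM APE1 at 30°C and quench at 0, 5, 10, 20, 30 and 40 minutes. The rate should level off by about 20 nM, after which I should wait longer. That expectation rests on one peptide in one sequence, so I will locate each plateau myself.

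Besides the abasic and undamaged duplexes, each adduct needs a low-magnesium well without enzyme and an enzyme well with 10 mM EDTA instead of magnesium.

I must verify that the denaturing run preserves the adduct and resolves it from abasic DNA and product, falling back on 20% urea-PAGE otherwise. Abasic contamination produces the same 5′ product, so I will divide adduct area by total area. Plotting ln(fraction remaining) against time gives −k, and 0.693/k gives the half-life, with distinct phases fitted separately.

Finally, 3′-labelled versions should reveal a peptide-bearing fragment shifted from the abasic product, distinguishing incision from exonuclease pausing. A yes requires that fragment plus adduct loss above controls. A no requires failure in both buffers with excess enzyme, long incubation and a cut abasic control. Each answer gets its buffer.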